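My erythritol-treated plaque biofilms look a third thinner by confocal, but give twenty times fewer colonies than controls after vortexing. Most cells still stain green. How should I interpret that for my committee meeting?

I'd report thinner biofilms with fewer recoverable colonies, without claiming killing yet. A third less thickness can't alone explain a twentyfold drop.

First suspect uneven recovery, since vortexing leaves cells attached and each clump gives one colony. Xylitol can make Streptococcus mutans biofilms harder to disperse, apparently by inducing a lectin that binds matrix glucans, though erythritol in mixed plaque may differ. Check treated and control suspensions and harvested surfaces microscopically. Then recount both using the shortest sonication that disperses the tougher group without reducing viability. Also calculate biovolume from your existing stacks, because treated biofilms may be sparser as well as thinner.

If the gap survives those checks, cells may be injured, or the community may have shifted towards species your plates miss. Try blood agar anaerobically for seven days. Assuming SYTO 9 and propidium iodide, green only indicates intact membranes, so include a killed control.

For the committee, show thickness, biovolume and CFU together, with the dispersal test as your next step.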